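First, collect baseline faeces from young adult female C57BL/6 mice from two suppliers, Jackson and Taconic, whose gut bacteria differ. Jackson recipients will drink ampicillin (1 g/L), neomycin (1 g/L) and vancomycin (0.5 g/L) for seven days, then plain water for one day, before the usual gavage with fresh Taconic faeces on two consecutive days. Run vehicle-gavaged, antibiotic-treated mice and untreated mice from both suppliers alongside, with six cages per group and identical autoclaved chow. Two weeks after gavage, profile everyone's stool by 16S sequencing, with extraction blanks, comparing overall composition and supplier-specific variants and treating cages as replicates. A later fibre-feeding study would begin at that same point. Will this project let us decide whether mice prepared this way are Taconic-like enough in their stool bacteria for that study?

The antibiotics that clear space for the donor bacteria can also kill them on arrival. Oral vancomycin and neomycin are poorly absorbed, and treatment enlarges the caecum and slows transit, so some drug may remain after one day of plain water. The second gavage allows another day of clearance, but sensitive Taconic organisms could still establish poorly. That would be a real property of mice prepared this way, however, and we would see it as missing Taconic variants and a greater distance from untreated Taconic mice. It could change the answer without making the test misleading.

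The same treatment also reshapes the resident community, since survivors can bloom into the emptied gut. Recipients might therefore stop resembling Jackson mice without becoming Taconic-like. Our vehicle-gavaged group shows what recovery alone produces, including any effects of handling or of drinking less of the unpalatable water. Autoclaved chow can shift the bacteria too, but everyone eats it, and the concurrent Taconic group gives us a reference under those same conditions.

The gavage delivers DNA from dead bacteria along with live cells, and 16S sequencing cannot tell them apart. Gut transit takes hours, though, so after two weeks the original inoculum should contribute negligibly. Extraction reagents bring their own DNA, but stool is rich in bacteria and the blanks would expose meaningful contamination.

Shared cages let mice exchange bacteria by eating faeces, which makes cagemates statistically dependent. Counting six cages per group handles that and shows how consistently the transfer takes, against the normal variation among Taconic cages. The community might keep changing afterwards, but we are sampling exactly when fibre feeding would begin, and stool composition at that point is what we are asking about.

Yes, I am confident that this project can support the decision. Good, partial and failed transfers would look different against these controls, and any of them would tell us whether the preparation suits the fibre study. We should go ahead as planned.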